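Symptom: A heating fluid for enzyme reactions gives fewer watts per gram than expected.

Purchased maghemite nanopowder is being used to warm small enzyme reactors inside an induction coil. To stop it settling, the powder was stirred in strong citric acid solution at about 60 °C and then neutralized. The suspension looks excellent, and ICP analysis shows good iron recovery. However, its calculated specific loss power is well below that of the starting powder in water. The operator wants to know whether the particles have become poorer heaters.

Most people would first repeat the ICP analysis. That cannot settle the question, because warm citric acid may have turned something like half the iron into complexes and tiny fragments that are assayed normally but scarcely heat.

Recalculate using the magnetic mass. Freeze a sealed, known volume of the suspension and measure its moment to about 5 T. Remove the water and holder background, and extrapolate the high-field line to its zero-field intercept, m₀. The oxide concentration is c = m₀/(σ × aliquot volume). Match the bare-core magnetization σ to the treated size seen by electron microscopy, using about 50 A·m²/kg for 7–8 nm. Divide the heating power, corrected for background and losses, by c × heated volume, expressed in grams.

Next, check F = 0.70c/(ICP iron concentration) for both dispersions. The citrate-free one should give about one, and otherwise σ or a calibration needs attention. If the treated fluid has a low F but normal recalculated heating, its surviving particles are working properly. Measure each new batch, since no fixed correction is reliable.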